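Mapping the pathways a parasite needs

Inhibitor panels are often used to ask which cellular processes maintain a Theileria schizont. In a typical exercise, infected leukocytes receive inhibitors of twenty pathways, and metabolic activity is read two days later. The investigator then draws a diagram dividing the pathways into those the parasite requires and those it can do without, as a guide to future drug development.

These readings arise almost entirely from leukocyte metabolism. The host can keep growing for days after losing about as much parasite as buparvaquone removes, so an unchanged signal cannot make a pathway dispensable. A falling signal may simply reflect host toxicity.

Before drawing the diagram, stain and count parasite nuclei per cell for every inhibitor, alongside vehicle and buparvaquone. Judge each by 1 − (treated count / vehicle count) against control variation, regardless of host growth. How often the two readings disagree is unknown, and plotting them together will show this for the panel.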